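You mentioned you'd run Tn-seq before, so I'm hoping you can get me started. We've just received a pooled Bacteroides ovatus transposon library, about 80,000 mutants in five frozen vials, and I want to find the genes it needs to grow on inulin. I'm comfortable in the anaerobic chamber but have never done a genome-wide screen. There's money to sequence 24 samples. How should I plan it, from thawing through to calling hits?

I haven't run Tn-seq myself, but I'd compare inulin with glucose and fructose, the latter separating polymer use from fructose metabolism. Sequence four inputs and four replicates per sugar, reserving eight samples for repeats.

1. Ask which transposon was used. A mapped, barcoded library needs only barcode PCR; otherwise, use the supplier's junction protocol.
2. Pilot wild-type growth in prereduced minimal medium with 0.5% of each carbohydrate, plus a no-carbon control. Filter-sterilise the inulin to limit hydrolysis.
3. Thaw one vial anaerobically into 100 mL supplemented BHI, check viable counts, grow to mid-log at 37°C, and freeze single-use glycerol aliquots.
4. Recover four aliquots separately, wash in carbon-free medium, and save input pellets.
5. Inoculate 10 mL cultures at OD600 0.02, keeping at least 10^7 viable cells at every step to avoid losing mutants randomly.
6. Harvest after five to six doublings, matching generations across sugars.
7. Prepare DNA libraries together and aim for 10 million reads each.
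8. Use TRANSIT resampling for junction data or the FEBA pipeline for barcodes. Shortlist genes significantly depleted at least twofold, supported by several insertions.

Expect a fructan utilisation locus, including its susC/susD pair. Neighbours can feed mutants lacking extracellular enzymes and hide their defect, so test those genes alongside your top hits as deletions grown alone.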